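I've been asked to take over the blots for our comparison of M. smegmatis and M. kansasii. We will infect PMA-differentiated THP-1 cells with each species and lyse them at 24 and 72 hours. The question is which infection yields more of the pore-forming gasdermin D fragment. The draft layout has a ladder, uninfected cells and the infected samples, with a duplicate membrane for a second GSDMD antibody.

Nothing in this layout marks where the canonical fragment runs. That matters because both species give a GSDMD doublet at 30–32 kDa in THP-1 cells, and only its upper member matches that fragment. The duplicate membrane would just show me both bands again, and the ladder gives only an approximate size.

So I need a marker made from the cells themselves. I'll prime a spare differentiated well with 100 ng/mL LPS for 4 hours, add 20 µM nigericin for 30 minutes, and lyse it. I'll load that between the two species' samples on a 12% Bis-Tris gel, keeping the uninfected controls for both times.

I'll box each band individually and normalize to loading. Only the one that co-migrates with my marker counts as the N-terminal fragment. The other goes down as unassigned, since its origin and activity remain unproven. Adding it could inflate canonical cleavage, and omitting it could miss some.

I'll compare the species on the co-migrating band, show the second alongside, and state whether including it changes which species comes out ahead.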